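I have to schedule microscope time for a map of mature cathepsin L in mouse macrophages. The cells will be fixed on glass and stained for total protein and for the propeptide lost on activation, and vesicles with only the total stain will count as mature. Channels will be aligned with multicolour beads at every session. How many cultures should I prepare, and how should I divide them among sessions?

Misaligned channels could create single-colour vesicles, but the beads take care of that.

Before counting cultures, though, I notice that a whole category is defined by something failing to stain. Anything that keeps an antibody off its site will put molecules into that category, and will do so in every replicate. Blots of intact membrane channels offer a warning: one antiserum can miss a mutant's assembled complex that another antibody reveals, perhaps because its sites are buried.

If the propeptide is similarly inaccessible in some vesicles, I will call precursor mature, and more cultures will only tighten the error bars around an overestimate. I don't know that cathepsin L behaves this way. But the phosphatase TRAP gives total-only vesicles even in cells with no detectable cleaved protein, so the schedule must allow a test.

I'll start with reducing blots, looking for comparable cells that contain precursor and no detectable mature enzyme. Inhibitor-treated cells qualify only if their blot says so. Then I'll book three sessions, each with an independent culture of both control and experimental cells, stained and imaged identically. A mismatch confined to the cleaving cells would justify time for blotting isolated vesicles. If the control shares it, or no control can be found, I'll report the vesicles without assigning a form.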